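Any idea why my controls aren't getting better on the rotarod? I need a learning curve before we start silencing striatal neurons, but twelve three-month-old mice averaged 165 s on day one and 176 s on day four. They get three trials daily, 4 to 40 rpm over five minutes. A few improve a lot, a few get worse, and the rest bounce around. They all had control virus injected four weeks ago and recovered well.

My best bet is that three trials a day gives too little practice and too noisy an average. At 165 s they are only at about 24 rpm, so there should be room to improve. First, plot all twelve trials for each mouse and film one session, then look for these patterns:

- If scores scatter despite honest walking and falling, increase training. Striatal learning protocols often use up to ten trials daily, about five minutes apart.
- If trial one is low and trial three is already near 175 s, your daily mean is hiding fast learning. Analyze by trial and keep habituation to a stationary rod.
- If the decliners jump or turn, or the improvers cling and ride around, you are partly measuring strategy. Time both the first full passive rotation and the fall, and count rotations, so you can tell better walking from longer clinging. Flag jumps, and wait 30 s before returning fallen mice to their cage.
- If cagemates rise and fall together, standardize the handler and time of day, and allow 30 minutes of room acclimation.

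I'd pilot eight trials daily for four days in naive mice, after three days of handling. Check that the rod is dry and grippy, since slipping limits even skilled mice. If the curve stays flat, try uninjected littermates to separate a protocol problem from a surgical one. Keep your silencing cohort off the rod meanwhile, because you only get their early learning once.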